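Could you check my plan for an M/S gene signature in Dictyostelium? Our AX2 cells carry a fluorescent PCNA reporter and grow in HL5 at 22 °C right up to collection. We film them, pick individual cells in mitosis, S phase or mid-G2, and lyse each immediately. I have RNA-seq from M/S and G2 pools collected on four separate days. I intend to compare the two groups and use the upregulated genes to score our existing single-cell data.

In cultures released from cold shock, the first division poorly reproduces the normal M/S program, and transcripts peak before cells visibly divide. Labeling samples by that first wave can reverse a signature, so such experiments call for comparing the run-up to the second division, about 5–7 hours, with growth at about 3 hours.

Your cells stayed at 22 °C, and you observed each one's phase just before lysis. There is no recovery period to avoid and no phase to infer from a division wave, so go ahead with your direct comparison.

Filter out poorly detected genes, normalize the counts, and test M/S against mid-G2 with collection day as a blocking factor. Keep genes that are significantly higher in M/S, for example at a false discovery rate of 0.05. Score each single cell by the mean expression of those genes minus that of control genes of similar abundance. Some late-G2 cells will probably score highly too, so avoid reading the high-scoring fraction as a count of dividing cells.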